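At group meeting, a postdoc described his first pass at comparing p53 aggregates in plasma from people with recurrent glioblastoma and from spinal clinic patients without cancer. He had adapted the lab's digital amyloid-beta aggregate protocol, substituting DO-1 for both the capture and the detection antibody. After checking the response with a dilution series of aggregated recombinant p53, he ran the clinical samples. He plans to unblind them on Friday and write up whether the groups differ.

A quick write-up could report little difference in aggregates when the assay was largely measuring something else. The borrowed design assumes that a repeated epitope means aggregation. Healthy p53 assembles into dimers and tetramers, which cannot be assumed to fall apart in plasma and are the likely reason that controls read high with DO-1 on both sides.

He should retain DO-1 capture and try biotinylated PAb240, starting at 0.3 µg/mL. Its epitope stays hidden until p53 unfolds. Both detectors should be run side by side on at least ten cases and ten controls collected in the same way. The right pair is the one that pulls the groups apart with controls near the blank. His dilution series cannot decide this, because recombinant aggregates respond more strongly with DO-1, the poorer discriminator.

He can then rerun the remaining samples with the chosen pair. Since unfolded monomers also bind PAb240, he should confirm aggregates by pull-down and super-resolution imaging with those antibodies, using denatured monomer as the size reference.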